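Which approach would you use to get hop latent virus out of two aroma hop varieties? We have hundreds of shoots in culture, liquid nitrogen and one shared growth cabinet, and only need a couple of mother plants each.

I'd use meristem culture after a short heat treatment. It's well established for hop latent virus, and for a couple of mother plants it's less work than developing a cryotherapy protocol.

1. Test the donors for hop mosaic virus, apple mosaic virus and hop latent viroid too, and choose the cleanest. The viroid is much harder to remove and will probably survive this treatment.

2. Heat about 40 established shoots per variety for two to three weeks at 35°C by day and 30°C at night, trying a few jars first.

3. Immediately cut 30 to 40 meristems per variety, 0.3 to 0.5 mm long. Grow them as separate lines on your usual medium with about 0.5 mg/L BAP. Hops often do better on glucose than sucrose.

4. Screen by RT-PCR, then retest negatives after three months in pots and again after dormancy, since low virus levels can rebound.

5. Keep three or four clean lines per variety under aphid-proof mesh, with backups in culture.

If the shared cabinet can't be run hot, skip the heat and cut about 60 meristems at the small end of that range, which often works by itself. I'd turn to droplet vitrification of 1 mm tips only if a variety yields no clean lines or its tiny meristems won't grow.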